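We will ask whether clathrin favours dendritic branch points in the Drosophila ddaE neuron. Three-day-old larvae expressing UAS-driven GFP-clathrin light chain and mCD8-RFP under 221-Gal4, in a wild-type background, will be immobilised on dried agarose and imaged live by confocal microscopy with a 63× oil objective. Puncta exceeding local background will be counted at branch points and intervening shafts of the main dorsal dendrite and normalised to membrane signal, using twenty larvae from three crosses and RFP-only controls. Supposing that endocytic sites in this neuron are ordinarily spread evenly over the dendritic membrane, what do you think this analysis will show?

The analysis should show no preference for branch points, with a normalised ratio of branch point to shaft puncta close to one. Raw counts may be higher at junctions because they contain more membrane, but dividing by mCD8-RFP signal should largely remove that difference.

Could Gal4-driven GFP-clathrin light chain create spots of its own? To give false enrichment, it would have to form extra clusters and place them preferentially at branch points. Light chain does not assemble coats by itself. It binds endogenous heavy chain, whose recruitment to membranes depends on adaptors, and the surplus mostly adds diffuse fluorescence. That may hide faint puncta, but it is unlikely to create junction-specific ones, particularly when spots are scored against local background. Branch points and shafts also belong to the same neuron and so share its expression level.

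The RFP-only controls cover autofluorescence and bleed-through. With each of the twenty larvae treated as a replicate, expect individual ratios to scatter around one, with similar puncta density per unit membrane in both regions.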